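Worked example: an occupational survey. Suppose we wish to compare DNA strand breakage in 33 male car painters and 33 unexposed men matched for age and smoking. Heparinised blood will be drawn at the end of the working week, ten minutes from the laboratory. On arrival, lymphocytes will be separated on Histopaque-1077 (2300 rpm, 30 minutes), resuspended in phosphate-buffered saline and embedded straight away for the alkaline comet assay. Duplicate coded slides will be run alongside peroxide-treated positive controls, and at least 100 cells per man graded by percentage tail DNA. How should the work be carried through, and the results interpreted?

Your cells get fairly gentle treatment before embedding. Heparin does not appreciably break DNA, and brief exposure to Histopaque and saline is well tolerated. Your spin is roughly 800 to 1,000 g in a typical bench rotor, which lymphocytes withstand.

Could the tails nevertheless come from dead cells? That would require substantial death, and more of it in painters to create a false difference. Lymphocytes isolated this promptly are usually around 95% viable or better, and dead cells tend to pellet through the gradient, so this is unlikely. A quick trypan blue count will document it.

Embedding deserves ordinary care, because hot agarose and bright light can add breaks, while warm waits allow repair. Some short-lived breaks will rejoin during separation, but equal, prompt handling should preserve a sustained exposure difference.

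Go ahead as planned. Separate at room temperature, chill the recovered cells, and embed in low-melting agarose at about 37 °C under dim light. Lyse cold, then unwind and electrophorese above pH 13 for fixed times, with matched pairs and a peroxide control in each run. Neutralise, stain and score, recording nearly headless comets separately, and compare one summary tail DNA value per man. Higher values in painters would indicate more strand breaks and alkali-labile sites associated with their work, without identifying the chemical or predicting cancer. Similar values with working positive controls would mean no detectable excess at that sampling time.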